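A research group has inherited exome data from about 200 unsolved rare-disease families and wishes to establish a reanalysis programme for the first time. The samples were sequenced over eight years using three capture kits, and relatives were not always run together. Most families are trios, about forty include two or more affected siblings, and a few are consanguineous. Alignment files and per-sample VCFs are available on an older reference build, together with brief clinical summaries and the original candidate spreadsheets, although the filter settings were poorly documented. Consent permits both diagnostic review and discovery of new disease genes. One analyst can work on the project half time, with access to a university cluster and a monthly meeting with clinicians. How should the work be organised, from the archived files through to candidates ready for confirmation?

I would reprocess everything uniformly on GRCh38, then review known disease genes before attempting discovery.

1. Inventory files, kits and pedigrees. Ask clinicians for updated phenotypes, coded as HPO terms, and any intervening diagnoses.
2. Pilot ten families spanning all kits. Extract reads, align with BWA-MEM and generate GATK gVCFs, then scale up and joint-call.
3. Check sex, relatedness, contamination and coverage. Flag families with mixed kits, since poor parental coverage mimics de novo variants.
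4. Annotate with VEP, gnomAD and ClinVar. Start with genotype quality of at least 20, depth of at least 10, and frequencies below 1% for recessive or 0.01% for dominant models, exempting known pathogenic variants.
5. Prioritise using PanelApp and Exomiser, covering all inheritance models, sibling sharing and homozygous regions. For compound heterozygotes, list all genes where affected siblings share two or more rare variants, then use parental genotypes to rank and phase. Requiring one call from each parent loses the pair when a carrier is missed, particularly beside repeats, so inspect parental reads before rejecting a variant called in neither.
6. Call copy number variants with ExomeDepth, using unrelated controls from the same kit.
7. Cross-check the old spreadsheets. For unsolved families, look for recurrent genes and submit candidates to GeneMatcher.
8. Bring 15 to 20 families to each meeting, with reads inspected and provisional ACMG classifications. Send agreed diagnostic candidates for accredited confirmation and segregation testing.

Allow roughly 18 months, version all settings and reannotate annually. If realignment is delayed, reannotating the existing VCFs can deliver early diagnoses.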